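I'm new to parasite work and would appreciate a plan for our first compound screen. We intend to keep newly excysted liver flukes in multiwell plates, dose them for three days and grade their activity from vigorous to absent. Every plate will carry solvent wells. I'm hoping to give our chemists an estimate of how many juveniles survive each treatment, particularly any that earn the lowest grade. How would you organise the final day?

Organise it around staining the flukes you have just graded, since the lowest grade can hide many survivors. Most newly excysted Fasciola hepatica of the Italian strain still stain alive after three days in culture with niclosamide, despite being completely immobile. How far that extends to your screen needs checking in your own wells.

Prepare a killed control at dosing time. Try triclabendazole first, at 40 µM for 72 hours on a susceptible strain.

On the day, finish grading and immediately wash three times with phosphate-buffered saline warmed to 37°C. Bring each well to 60 µL with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide. Allow 20 minutes in a dark 37°C incubator before imaging both dyes.

Confirm that solvent flukes glow green and killed flukes red, and correct the staining if they don't. Then tally green-only as viable, red-only as dead and uncertain animals separately. Attribute killing only where deaths exceed solvent across replicate wells.

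Send your chemists the grades as motility inhibition, and mark survival "not determined" for any motionless wells you haven't stained.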